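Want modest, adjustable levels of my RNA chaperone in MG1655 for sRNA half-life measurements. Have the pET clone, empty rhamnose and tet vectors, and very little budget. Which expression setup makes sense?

If your pET clone is T7lac and any tag leaves RNA binding intact, try it first. Even without T7 RNA polymerase, high-copy T7lac plasmids can give modest, IPTG-adjustable expression, possibly through host polymerase. pET has fewer copies and may fall short for an abundant chaperone, so blot MG1655 transformants grown with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. If levels suit, use IPTG below and skip step 1.

If not, or you need an off state or sub-native levels, subclone into the tet vector, provided it carries tetR. Anhydrotetracycline (aTc) is cheap per culture and isn't consumed as rhamnose is.

1. Move the ORF with a ribosome binding site, dropping any tag that could affect RNA binding.
2. Use a chaperone deletion if you need levels below wild type. A Keio allele can be moved in by P1 transduction.
3. Try 0, 1, 2, 5, 10, 25 and 100 ng/mL aTc for at least three doublings, protected from light. The response can be steep.
4. Choose two or three doses that leave growth normal, comparing with native levels by western blot if possible, or by rescue of a known phenotype.
5. At an OD600 near 0.4, add rifampicin to 250 to 500 µg/mL. Sample at 0, 2, 4, 8, 16 and 32 minutes into 0.2 volumes of cold 95% ethanol, 5% phenol, and normalize northerns to 5S RNA.

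Include empty vector at each inducer dose. Rifampicin also depletes target mRNAs, so sRNAs degraded through pairing can look artificially stable.

If tet is too leaky, weaken the ribosome binding site or switch to rhamnose at 0.001 to 0.2% without glucose. It is tighter, though low doses can induce cells unevenly and run out.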